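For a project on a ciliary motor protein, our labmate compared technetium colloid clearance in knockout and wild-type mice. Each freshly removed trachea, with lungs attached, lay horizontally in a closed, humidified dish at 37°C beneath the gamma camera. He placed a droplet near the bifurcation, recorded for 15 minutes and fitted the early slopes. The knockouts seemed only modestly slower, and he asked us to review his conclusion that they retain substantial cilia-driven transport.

Tracer in large airways can be moved by expiratory airflow as well as by cilia. In a breathing mouse, even an anesthetized one, airflow can conceal most of a complete ciliary defect. The extent varies among laboratories, so anyone imaging live mice should check it by comparing animals with immotile cilia with and without breathing.

These airways, however, lay in a closed dish with no air passing through them. That source of transport is absent, and his ordinary comparison is appropriate.

He should keep calculating percent cleared as 100 × (1 − remaining counts/initial counts), fit the early window over which the wild-type curves are straight, and report 100 × knockout slope/wild-type slope. Each mouse counts as one replicate, and the ratio needs a confidence interval. As with any explant, he should confirm that warmth, humidity and time since dissection were alike between groups.

His conclusion stands without a new cohort or an airflow correction. It describes transport in the large airways and does not tell us what fraction of the cilia work.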